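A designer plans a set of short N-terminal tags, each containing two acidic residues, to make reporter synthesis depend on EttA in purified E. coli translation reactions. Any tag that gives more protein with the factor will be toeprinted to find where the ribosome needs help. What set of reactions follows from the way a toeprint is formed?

A toeprint forms when a bound ribosome blocks reverse transcriptase, whereas output counts finished protein. These can disagree: some EttA-responsive motifs leave no band with buffer, and aceB's leaves none with active EttA either. Those two lanes therefore cannot exclude a site.

ATPase-deficient EttA-EQ2 exposes such sites, but also holds initiating ribosomes regardless of motif. Hence a band counts only if replacing both acidic residues with Asn or Gln removes it.

Run each responsive tag and its neutralised copy with buffer, 5 µM EttA and 5 µM EQ2, marking initiation separately with retapamulin.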